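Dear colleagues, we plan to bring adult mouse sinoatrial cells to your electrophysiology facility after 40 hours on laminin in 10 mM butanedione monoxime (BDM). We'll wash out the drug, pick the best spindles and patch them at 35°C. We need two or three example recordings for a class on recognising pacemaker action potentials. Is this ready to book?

Picking the best specimens causes trouble when an increasingly unusual minority is made to speak for everyone. With BDM, most of a culture can shorten or round up while a few fresh-looking cells suggest that all is well. That mistake needs a claim about the population, though, and your class needs only two or three cells that fire. A small supply for patch clamping is just the use for which BDM can suffice.

Please book it with your present medium. Results with BDM vary between labs, so see that you have a few good spindles when you select cells as usual. Then wash, patch the best, and label the traces as examples from cultured cells.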